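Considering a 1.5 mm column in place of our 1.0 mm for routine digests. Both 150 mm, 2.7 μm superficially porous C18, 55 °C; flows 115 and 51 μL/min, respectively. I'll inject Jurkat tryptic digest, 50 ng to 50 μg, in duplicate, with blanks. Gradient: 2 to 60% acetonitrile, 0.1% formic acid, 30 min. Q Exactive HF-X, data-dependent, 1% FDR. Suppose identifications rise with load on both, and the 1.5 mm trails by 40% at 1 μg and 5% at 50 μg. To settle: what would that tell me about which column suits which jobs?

The 1.0 mm column suits sample-limited work, while the 1.5 mm is a reasonable alternative when tens of micrograms are available. On identifications alone, there would be no reason to switch.

The flows scale with cross-sectional area, so both columns run at the same linear velocity, and a given load elutes roughly 2.25 times more dilute from the 1.5 mm. Electrospray response largely follows concentration, and ionization tends to be less efficient at higher flow. At 1 μg, many peptides are near the limit for a usable MS/MS spectrum, so dilution readily explains a 40% loss. At 50 μg, both columns supply plenty of strong precursors, and sequencing speed increasingly limits the count.

Could overload or detector saturation be distorting that near tie? To change the choice, it would have to hide an advantage I could use in practice. The 1.0 mm holds very roughly 0.1 g of packing, so 50 μg is about 0.5 mg/g, spread across thousands of peptides. The most abundant may broaden, but identifications are still rising with load, which argues against serious overload. Automatic gain control limits Orbitrap filling by shortening injection times, and the same speed ceiling applies to both columns and to every routine run. The convergence is therefore a fair picture of what this method delivers.

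I would keep the 1.0 mm for scarce samples, enriched fractions and anything around a few micrograms or less. The 1.5 mm fits plentiful lysate digests, especially on an LC that pumps more steadily at 115 μL/min or has appreciable extra-column volume. It should also tolerate larger injection volumes. The price at 50 μg is about 5% of identifications, which may be close to the spread between duplicates, and roughly 3.5 mL of solvent per gradient instead of 1.5 mL.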